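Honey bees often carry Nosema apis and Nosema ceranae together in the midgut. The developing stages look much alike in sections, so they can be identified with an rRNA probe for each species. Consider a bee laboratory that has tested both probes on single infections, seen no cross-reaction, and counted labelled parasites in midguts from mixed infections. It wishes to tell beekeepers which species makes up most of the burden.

Most people would begin by adding the two counts and converting each to a percentage. This treats the probes as equally sensitive, which their controls never showed. Any parasites that one probe misses vanish from the total and raise the other species' percentage.

The remedy is to measure the total separately in every bee. Cut consecutive sections and apply a probe that recognizes the whole genus to the one between the species sections. Count the same stages in matched areas to obtain densities A for N. apis, C for N. ceranae and G for the genus. Repeat the genus stain to gauge sampling noise.

When A + C equals G within that noise, ordinary percentages are reasonable. A clear excess suggests cross-hybridization or poor genus staining. A deficit is reported as an unassigned fraction, 1 − (A + C)/G, and the N. ceranae share lies between C/G and 1 − A/G.

Imagine that G is 200, C is 90 and A is 30. The apparent 75% becomes 45% to 85%, with 40% unassigned, so no majority is established. Such bounds require equal genus-probe detection and no third species.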